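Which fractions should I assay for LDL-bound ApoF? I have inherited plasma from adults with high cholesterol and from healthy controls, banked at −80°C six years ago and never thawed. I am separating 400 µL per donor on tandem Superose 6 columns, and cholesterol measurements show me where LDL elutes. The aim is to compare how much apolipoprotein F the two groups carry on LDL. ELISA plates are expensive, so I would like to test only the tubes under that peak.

You need every tube from just before LDL until after albumin. ApoF slowly comes off LDL at −80°C, even in unopened aliquots, and runs as a new peak at about 96 kDa. After six years, the LDL tubes will probably read near zero in both groups, hiding any real difference.

Find the 96 kDa position with size standards, plot ApoF across the run, and split the profile at its valleys into the LDL, 470 kDa and 96 kDa regions. Multiply each tube's concentration by its volume and total each region.

**Add the 96 kDa total to the LDL total to estimate what LDL originally carried.** Dividing by your 0.4 mL load gives the plasma concentration. Leave out the 470 kDa material, which is HDL-associated. Its apparent stability is the reason the new peak can be assigned to LDL.

Call the result a reconstruction, and compare groups of similar storage age. The supporting evidence is limited, so check that the three regions recover about 90% or more of whole-plasma ApoF and that a fresh sample lacks the 96 kDa peak.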